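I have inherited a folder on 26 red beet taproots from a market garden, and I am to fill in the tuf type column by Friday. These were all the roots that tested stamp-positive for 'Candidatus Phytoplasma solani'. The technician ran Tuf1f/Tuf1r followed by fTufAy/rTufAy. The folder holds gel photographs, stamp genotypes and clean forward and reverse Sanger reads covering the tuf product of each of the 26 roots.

My first concern is whether any infected root dropped out before reaching this folder. With beet taproots, these primers can leave a large share of stamp positives with little or no product. That is when I would return to the extracts with fusAF1/tufBR1 and then fusAF2/tufBR1. Here, however, I have 26 infected roots and 26 readable tuf sequences. There is nothing for another primer system to recover.

Those sequences also settle the question of enzymes. Tuf-d gets mistaken for tuf-b when the call rests on HpaII alone, which is why digest typing needs TaiI too. Reading the bases distinguishes these types directly, and it separates tuf-b1 from tuf-b2 as well.

I can therefore do the ordinary analysis. I will assemble each pair of reads, align them with reference sequences trimmed to the fTufAy/rTufAy region, and inspect the chromatograms at the distinguishing positions. Then I will compare the calls with the stamp genotypes, taking another look at any tuf-d that is not paired with STOL, and fill in the column.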